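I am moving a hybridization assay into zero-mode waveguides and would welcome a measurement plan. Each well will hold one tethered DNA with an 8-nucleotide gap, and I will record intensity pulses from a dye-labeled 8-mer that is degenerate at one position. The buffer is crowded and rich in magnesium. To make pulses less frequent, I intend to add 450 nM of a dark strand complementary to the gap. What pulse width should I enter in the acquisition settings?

Measure the width with the dark strand present. It is tempting to take a probe-only value, reasoning that an occupied gap just delays the next pulse. But in gaps like yours, in crowded, high-magnesium buffer, a matched competitor can shorten the measured dwell without any designed toehold. Support for this is limited and results vary between laboratories, so test it in your waveguides.

Using your assay buffer, titrate the dark strand from zero through 450 nM, and run a separate series with a single-mismatch version. At each point, record total bound signal and pulse frequency separately, and fit the pulse widths. If two exponentials are needed, calculate τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), with a₁ and a₂ the fractions of pulses in each component. Use shorter exposures to look for missed pulses, and finish without competitor to check for lost sites.

If pulses become rarer but keep their width, use the probe-only value over that range. If they narrow, enter the width measured at 450 nM.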